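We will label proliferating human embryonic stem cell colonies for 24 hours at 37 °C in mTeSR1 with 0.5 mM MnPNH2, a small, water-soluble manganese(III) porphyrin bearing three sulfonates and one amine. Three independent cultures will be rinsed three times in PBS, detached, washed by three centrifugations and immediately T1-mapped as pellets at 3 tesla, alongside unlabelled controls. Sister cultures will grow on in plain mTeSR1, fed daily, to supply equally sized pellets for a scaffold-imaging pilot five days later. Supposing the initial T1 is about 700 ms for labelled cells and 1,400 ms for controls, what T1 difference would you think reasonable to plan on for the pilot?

I'll start by converting to relaxation rates, because those scale roughly with the amount of agent. A T1 of 700 ms is 1.43 per second and 1,400 ms is 0.71 per second, so the label initially adds about 0.71 per second.

How much survives five days of growth? These cells double roughly every 24 to 36 hours, sharing their porphyrin between daughters. That means a 10- to 30-fold dilution, which equally sized pellets will show in full. Even with perfect retention, I get an excess rate of only about 0.02 to 0.07 per second, or a T1 roughly 40 to 130 ms below control. Keeping even a 300 ms difference would require over a quarter of the starting concentration, allowing fewer than two doublings. Healthy colonies will go well beyond that.

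I also doubt that retention will be perfect. This is a small, water-soluble molecule with nothing designed to anchor it inside the cell, and daily feeding removes whatever is exported or recycled out of vesicles. Surviving the washes tells me little about retention over days. I can't derive the efflux rate from these data, but even a fairly slow two-day half-life would cut the remainder nearly sixfold, leaving roughly 10 to 25 ms. Differences in pellet packing could easily hide that.

So I would plan on essentially no usable T1 difference at day five: roughly 0 to 50 ms, with both pellets near 1,400 ms, and less contrast still once cells are dispersed in a scaffold. I would expand the cells first, label them during the final 24 hours, and image straight after washing and seeding, when the pellet difference should again be about 700 ms. If tracking over days is the aim, I would first map pellets on days 0, 1, 2 and 5, with cell counts and manganese measurements, to find the usable window.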